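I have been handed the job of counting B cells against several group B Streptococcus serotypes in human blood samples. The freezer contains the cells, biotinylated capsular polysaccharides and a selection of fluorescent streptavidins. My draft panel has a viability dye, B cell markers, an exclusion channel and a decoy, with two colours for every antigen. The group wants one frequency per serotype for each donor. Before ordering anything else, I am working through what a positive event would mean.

I had assumed that binding the capsule meant having a matching antibody. But these sugars are sialylated, and Siglecs apparently let other B cells bind too. My exclusion channel would keep them, my decoy would miss them, and both colours would light up.

I therefore need 10 µg/mL anti-Siglec-9 on the cells before any multimer. I will then count only those with their serotype's exact two fluorochromes, logging broader binders separately. With so little evidence available, I should compare blocked and unblocked halves myself and check that broad binding falls without losing single-serotype cells.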